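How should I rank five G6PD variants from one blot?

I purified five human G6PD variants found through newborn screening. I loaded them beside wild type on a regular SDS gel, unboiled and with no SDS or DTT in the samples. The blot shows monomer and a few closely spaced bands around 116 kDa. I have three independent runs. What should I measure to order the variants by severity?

Box the top, middle and bottom dimer bands separately, and count excess top band as a defect. Subtract background, then divide each band by the sum of those three plus monomer. Functional G6PD falls to about 70% monomer on this partially native gel, while variants with impaired structural NADP+ binding persist as a slow, dysfunctional dimer. Rewarding total dimer could therefore put your worst protein first. Flag variants with more top band and less monomer than wild type, provisionally ranking more as worse. Results vary between labs, so check your order against enzyme activity.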